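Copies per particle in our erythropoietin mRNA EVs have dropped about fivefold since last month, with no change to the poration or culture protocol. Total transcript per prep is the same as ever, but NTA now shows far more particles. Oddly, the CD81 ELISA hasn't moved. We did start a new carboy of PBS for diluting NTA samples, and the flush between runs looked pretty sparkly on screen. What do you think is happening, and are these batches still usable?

The new PBS is almost certainly adding particles to your NTA counts, and the batches are very likely fine. Unchanged transcript and CD81 suggest you are making the same vesicles with the same cargo, while the sparkly flush points to dirty diluent. That background gets multiplied by your dilution factor, which can easily produce a fivefold error.

To confirm it, run the carboy PBS alone beside a freshly opened bottle, using your usual camera and detection settings. A clean blank should show no more than a few particles per frame. If both look dirty, clean the chamber and tubing and replace the syringe. Once the blank is clean, remeasure a recent prep and an older good one, and copies per particle should agree again. If the recent count stays high, check whether that PBS also went into washing or resuspension.

If it only touched the NTA aliquots, use the batches with the new counts. Revisit any experiments dosed by particle number, because they probably received about a fifth of the intended dose. If it entered the preps themselves, test sterility and endotoxin first, as carboy particles can be microbial, and discard any that fail.

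For future runs, use small aliquots of PBS freshly filtered at 0.1 or 0.02 µm, and record a blank each session.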